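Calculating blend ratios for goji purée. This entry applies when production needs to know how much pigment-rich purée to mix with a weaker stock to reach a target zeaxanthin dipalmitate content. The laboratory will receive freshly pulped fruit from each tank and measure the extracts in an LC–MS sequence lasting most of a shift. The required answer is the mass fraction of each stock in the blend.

The usual practice is to queue carotenoid extracts in a chilled tray and put the results straight into the blending equation, but this understates whichever tanks are measured late. At 10 °C, zeaxanthin dipalmitate in goji extract loses on the order of a tenth of its signal per hour. After several hours a rich stock can pass for a weak one, and the blend will be wrong however careful the arithmetic.

1. Bring the autosampler to 20 °C before loading. The ester's signal is stable there, which makes this the most important step.
2. Extract 50 mg of fresh pulp per sample. As a workable defence against oxidation, add butylated hydroxytoluene at 0.2% w/v to the opening ethanol:hexane extraction and 0.1% to the hexane extractions after it. It appears to make the pigments more stable.
3. Dry each extract, then dissolve it with 300 µL of methyl tert-butyl ether (MTBE) and 600 µL of ethanol. MTBE raises the ester's signal considerably. Do not assume that it protects a chilled sample.
4. Dilute a portion tenfold with 2:1 ethanol:MTBE and inject both solutions. A saturated detector would also make a rich stock look weaker than it is.
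5. Use amber vials to limit light damage, and complete the sequence within about a day, over which these conditions give acceptable stability.
6. Measure stocks destined for one blend in the same session, because the signal can vary by about a fifth from one day to the next.
7. Convert areas within the linear range to content per gram, applying the calibration and any dilution factor.
8. Calculate the fraction of rich stock as x = (T − L)/(H − L), where T is the target content, H the rich stock's content and L the weaker stock's content.

Send production the fractions x and 1 − x obtained from the 20 °C sequence.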